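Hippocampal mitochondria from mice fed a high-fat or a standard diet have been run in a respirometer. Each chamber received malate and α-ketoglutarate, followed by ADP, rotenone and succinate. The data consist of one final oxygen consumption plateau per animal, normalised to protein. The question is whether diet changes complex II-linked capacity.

Each plateau equals capacity × (1 − s), where s is the fraction suppressed. Equal plateaus therefore imply equal capacities only if both diets share the same s.

Rotenone does not guarantee this. It curbs oxaloacetate formation from malate, but transamination continues:

α-ketoglutarate + aspartate ⇌ oxaloacetate + glutamate

Added α-ketoglutarate pushes towards oxaloacetate, which inhibits complex II. In brain mitochondria, s can reach roughly 0.4 or more. Algebraically, 1 × 0.48 equals 0.8 × 0.6, so modestly unequal suppression can erase a 20% deficit, and no common multiplier restores it.

The remedy is to drive the reaction leftwards. Rerun with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and finally 10 mM succinate, then compare the diets' plateaus.

The mechanism is inferred and the evidence sparse, so estimate s for each preparation from separate runs as 1 − (plateau with α-ketoglutarate / plateau with glutamate). The diets may truly match, but the existing plateaus cannot establish that.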